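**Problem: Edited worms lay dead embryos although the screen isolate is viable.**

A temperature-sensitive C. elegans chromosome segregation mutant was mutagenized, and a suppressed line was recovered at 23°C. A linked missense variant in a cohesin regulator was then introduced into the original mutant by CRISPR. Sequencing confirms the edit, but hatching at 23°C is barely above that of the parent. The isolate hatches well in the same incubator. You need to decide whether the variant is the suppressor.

**Possible cause:** The variant gives real but incomplete rescue, and additional mutations made up the difference in the isolate. Such helpers can persist through outcrossing. Hatching stays near zero until segregation is good enough for survival, so an assay at 23°C alone can miss a useful gain.

**Remedy:** Retest under slightly milder conditions. Steps 2 and 3 matter most.

1. Complete the strain set by correcting the variant in the isolate and introducing it into wild type.
2. Assay the parent at 23, 22.5 and 22°C, continuing downward until a few embryos survive. Modest rescue should be easiest to detect at this boundary.
3. Test all strains at the boundary, at 23°C and at each half degree between them. Choose these settings before scoring the edited worms, and report every one. Larger steps can skip the informative window.
4. Include the parent and isolate each time. Read the temperature at plate level, and standardize the age at transfer and the time spent warm.
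5. For each hermaphrodite, calculate viability as hatched embryos divided by embryos laid. Compare only strains held at the same temperature.
6. If the variant lowers viability in wild type, multiply the two single-mutant viabilities to obtain the expectation without interaction. For instance, 0.15 × 0.60 gives 0.09, and a double mutant reliably above that indicates suppression.

**Reading the outcome:**

- Rescue that appears only below 23°C identifies a partial suppressor.
- Loss of hatching in the corrected isolate shows that the isolate requires the variant.
- An isolate that outperforms the edited parent suggests other contributors, without identifying them.
- Discard the candidate only if correction makes no difference and the edit gives no benefit even at the boundary.

**Follow-up:** Verify rescue in independently edited lines, and image chromosome segregation if possible. The frequency of this problem is unknown, and no fixed temperature drop suits every mutant, so repeat step 2 for each new parent.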